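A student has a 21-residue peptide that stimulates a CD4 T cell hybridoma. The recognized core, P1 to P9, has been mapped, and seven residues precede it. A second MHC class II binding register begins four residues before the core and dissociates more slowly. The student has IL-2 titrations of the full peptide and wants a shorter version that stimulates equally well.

**1. Where should the new peptide begin?**

It should begin at P-4, four residues before P1, with flank and core native. Starting at P-2 retains the conserved backbone contacts, but the more distant residues can contribute severalfold to potency. Glycine spacers may recover only part of that, because side chains can matter as well as length.

**2. Should the other register's first anchor be removed?**

It should stay unless removal improves stimulation or the experiment requires a single register. Slow dissociation alone does not establish competition, and that same residue may support the desired register. Cutting it can cost more than the competition does.

**3. What would justify a shorter flank?**

P-4 is a cautious default resting mainly on one epitope and allele, so test it. Titrate the parent alongside P-4, P-3 and P-2 starts and a control with glycines at P-4 and P-3, keeping the C-terminus and terminal chemistry constant. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). Accept a truncation only if EC50 and maximum both hold across repeats.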